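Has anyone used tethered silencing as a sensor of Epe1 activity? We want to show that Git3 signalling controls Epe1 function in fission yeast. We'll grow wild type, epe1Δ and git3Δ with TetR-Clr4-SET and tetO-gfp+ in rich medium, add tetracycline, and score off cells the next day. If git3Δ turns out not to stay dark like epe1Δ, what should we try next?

Best answer: Your sensor infers an activity from how long something lasts. That works only when the manipulation leaves the beginning alone, because a state that was never fully established looks, later on, like one that was quickly lost. Here the beginning is tethered silencing. If git3Δ compromises it, bright cells could persuade you to discard a real connection to Epe1.

It does compromise it. Unlike epe1Δ, both git3Δ and low glucose reduce silencing at this reporter before tetracycline is added. This rests on limited evidence and has no known cause. Check its size by comparing untreated histograms with silenced wild-type and unsilenced controls. If they are shifted, leave memory unresolved, and don't try rescuing the comparison with a final-to-initial ratio, since the chromatin differed from the outset.

Then move to an ade6+ reporter just outside the mating-type boundary, scored by colony colour and RT-qPCR. There git3Δ increases silencing, though less than epe1Δ. If the effect runs through Epe1, the double mutant should resemble epe1Δ, and adding cgs1Δ to git3Δ should raise Epe1 and reduce spreading. Measure Epe1 protein, since the control is translational. Present those results as evidence about Epe1 function and spreading, with inheritance still an open question.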